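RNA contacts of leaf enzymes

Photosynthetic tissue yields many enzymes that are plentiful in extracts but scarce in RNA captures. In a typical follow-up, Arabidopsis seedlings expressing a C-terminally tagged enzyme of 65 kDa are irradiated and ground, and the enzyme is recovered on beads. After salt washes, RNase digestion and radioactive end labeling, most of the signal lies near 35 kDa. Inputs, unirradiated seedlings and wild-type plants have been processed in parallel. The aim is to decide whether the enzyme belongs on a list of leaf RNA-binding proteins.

The 35 kDa signal must be assigned before it is dismissed. Reading only the 65 kDa position assumes that all copies behave alike, whereas a rare form can account for most of the label.

Probe the radioactive membrane for the tag, exposing long enough to reveal trace species. Seek a tag band beneath the UV-dependent label, with neither present in wild type. Score every species as its net radioactivity divided by its own unsaturated tag signal.

For a fast-migrating match, the decisive question is when it arose. Grinding releases vacuolar proteases in irradiated and unirradiated samples alike, so a band in the no-UV lane need not have existed in the plant. Incubate lysate for increasing times, compare extraction with and without protease inhibitors, and move the tag to the N terminus. Growth with time, suppression by inhibitors or loss on retagging points toward a fragment. Report a binding subpopulation only after excluding cleavage in the extract.

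Finally, a blank full-length band does not establish inactivity. The kinase may simply reach RNA more easily on a fragment.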